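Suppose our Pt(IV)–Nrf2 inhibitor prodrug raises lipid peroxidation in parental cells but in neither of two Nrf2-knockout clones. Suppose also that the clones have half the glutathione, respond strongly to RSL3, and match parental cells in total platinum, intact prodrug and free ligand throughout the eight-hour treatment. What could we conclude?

An assay ceiling would be most reviewers' first thought, and the RSL3 response excludes it. The subtler issue is that you've deleted a regulator of reductants while using a drug that needs reducing. That can mimic target dependence by leaving the knockout short of active drug. Labs differ on whether Pt(IV) compounds suffer this, so it has to be checked case by case.

For that explanation to work, however, the clones must take up or release less. In your scenario, equal platinum shows equal uptake, and matching prodrug and ligand show equal release over the whole exposure. Low glutathione doesn't override those direct measurements, particularly as protein cysteines can carry out the reduction. Read the knockout in the ordinary way, and report that the result supports an Nrf2-dependent peroxidation response.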